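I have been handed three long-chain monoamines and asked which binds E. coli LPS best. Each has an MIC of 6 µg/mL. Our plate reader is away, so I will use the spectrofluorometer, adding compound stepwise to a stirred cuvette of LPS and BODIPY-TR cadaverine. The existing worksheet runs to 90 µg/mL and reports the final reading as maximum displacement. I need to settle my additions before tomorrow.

Ranking by that final reading could put my best binder last. Such amines can release much of the probe at a quarter of the MIC, yet lose signal from about twice the MIC, probably because mixed amine–LPS micelles quench the freed probe. A cuvette changes none of this. Staying below the pure amine's critical micelle concentration will not protect me, and neither a clear solution nor a normal LPS-free blank excludes it.

I will therefore make cumulative additions to 0.75, 1.5, 3 and 6 µg/mL. That window rests on little evidence and the mechanism is untested, so I will first take one amine to 24 µg/mL to locate its peak, with identical LPS, probe, buffer and timing.

After correcting for dilution, I will calculate 100 × (F − F0)/(Fref − F0), where F is my reading, F0 is LPS plus probe, and Fref is that mixture with 60 µg/mL colistin. I will report falling points without fitting them, and I will not call the peak saturation. My ranking will come from the rising portions at matched molar concentrations.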